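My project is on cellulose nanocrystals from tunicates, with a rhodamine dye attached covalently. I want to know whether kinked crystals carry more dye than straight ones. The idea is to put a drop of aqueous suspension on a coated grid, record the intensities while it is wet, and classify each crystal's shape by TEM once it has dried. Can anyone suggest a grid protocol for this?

First establish that you can find the same crystals twice, because your comparison depends on giving each intensity to the right shape.

Bacterial cellulose nanocrystals labeled with GFP move and tend to clump when deposited from water and dried between the two images. Drying them before the fluorescence image makes them much fainter. Depositing them in 1% gelatin reduces clumping and allows matching. With a different cellulose and a small dye, your crystals could behave quite differently, so run a pilot with both preparations.

1. Dilute the labeled crystals to 0.002 mg/mL. This is the concentration for bacterial crystals and a reasonable place to begin.
2. Mix one portion with an equal mass of 2% food-grade gelatin, and another with an equal mass of water.
3. Keep both at 45 °C for 15 minutes, then bring them to room temperature. Warm the water mixture too, so that gelatin is the only difference.
4. Take two identical finder grids of the type you will use for the project. Put 5 µL of one mixture on each, allow 2 minutes for settling, and blot.
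5. Before they dry, record about 20 fluorescent spots per grid relative to the finder marks. Stay within the openings to avoid background from the bars.
6. Dry the grids and visit every recorded position by TEM.
7. Count the spots whose crystals are still in place and unclumped. Check as well that you can tell a kink from a straight edge.

Step 7 decides the matter. A grid can be covered in beautifully separated rods and still be useless to you if they are not where you mapped them.

If gelatin yields more matches and the kinks remain clear, use it for the project. If water gives dependable matches just as often, stay with water.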